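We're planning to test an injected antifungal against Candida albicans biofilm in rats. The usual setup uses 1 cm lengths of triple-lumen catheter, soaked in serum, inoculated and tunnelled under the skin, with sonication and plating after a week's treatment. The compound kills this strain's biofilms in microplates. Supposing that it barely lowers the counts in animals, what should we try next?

Best answer: Look at the change in geometry. You validated the agent on an exposed target and will be using it on an enclosed one. Restricted entry can make perfectly susceptible material seem stubborn. There's a similar difficulty in purifying complexes from bacteria, where an enzyme applied to whole cells probably leaves hard-to-reach wall undigested. Applying it once the wall is exposed removes contaminants better.

Your enclosures are three narrow channels without blood flow. In such implants, host tissue and immune cells plug the lumen, and antibacterial activity can be masked, probably through poor drug entry. For your antifungal that's only a suspicion, since some drugs may get in adequately, but it could cost you a good compound.

Before raising the dose, I'd compare intact pieces with pieces cut lengthwise before inoculation. Make sure the cut opens all three channels, and plate spares to check adhesion. Implant the cut ones open face down against the tissue, and give each format its own vehicle controls. If access is the obstacle, the log reduction should be larger on opened pieces. In that case, use them for your treatment studies.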